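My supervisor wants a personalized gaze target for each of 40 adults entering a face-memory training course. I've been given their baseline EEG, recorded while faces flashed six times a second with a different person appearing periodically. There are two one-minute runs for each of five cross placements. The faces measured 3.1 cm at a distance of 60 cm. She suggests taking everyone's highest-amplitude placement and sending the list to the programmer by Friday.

Those targets will only mean something if the identity responses are measurable, and these faces work out to just 3°. At that size and duration, I'd expect roughly six people in seven to miss significance somewhere. Taking the maximum always produces a winner, so we could spend weeks training people toward noise. I can't assume that small faces make all placements equivalent, either.

I'll check detection first, summing segments around the group's identity harmonics, without 6 Hz multiples, across pooled occipitotemporal channels. Each placement needs (target − noise mean)/noise SD above 1.64, using about 20 neighboring bins minus the adjacent and two most extreme ones.

If most people fail somewhere, Friday's deliverable becomes a request to rerecord with faces about 7 cm tall. That gives 6.7°, where detection flattens out. I'd then assign a personal target only where corrected amplitude beats the person's median by 2.5 scaled median absolute deviations and does so again on retest. Everyone else gets a point just below the nasion, which I'll label as a weakly supported default.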